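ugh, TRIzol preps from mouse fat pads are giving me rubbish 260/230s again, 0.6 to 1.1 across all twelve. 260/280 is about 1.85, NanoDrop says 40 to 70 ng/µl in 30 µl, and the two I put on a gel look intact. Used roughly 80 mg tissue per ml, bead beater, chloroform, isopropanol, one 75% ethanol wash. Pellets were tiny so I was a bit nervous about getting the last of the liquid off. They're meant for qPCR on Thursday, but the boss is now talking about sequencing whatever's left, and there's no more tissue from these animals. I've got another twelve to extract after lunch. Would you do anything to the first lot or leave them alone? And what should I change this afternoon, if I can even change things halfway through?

I'd leave the first lot alone until after Thursday. It's most likely guanidine from leftover liquid, and qPCR usually tolerates a little. Check a cDNA dilution series from the worst sample: tenfold should add about 3.3 cycles. Freeze sequencing aliquots at −80°C and ask the facility what they accept. If they object or you see inhibition, use a small-volume cleanup column, expecting some loss.

This afternoon, spin the homogenate at 12,000 g for 5 minutes at 4°C and leave the fat behind before adding chloroform. Add 1 µl GlycoBlue at precipitation so you can see the pellet, wash twice, then respin and remove the last drops with a P10.

Those changes are fine if both batches contain all your groups. If batch matches treatment, keep the protocol identical and clean up all 24 together.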